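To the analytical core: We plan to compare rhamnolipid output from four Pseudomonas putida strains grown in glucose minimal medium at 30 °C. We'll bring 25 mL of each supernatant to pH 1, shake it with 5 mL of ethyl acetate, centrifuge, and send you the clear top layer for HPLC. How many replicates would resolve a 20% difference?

Before counting replicates, consider that we would see just one fraction of each tube. Whenever a separation leaves some target behind, totals read low, and samples that lose unequal shares can change places. Mouse brain extracts ranked for soluble amyloid can reverse order under a harder spin, probably because it removes fragments of loose plaques.

Your forgotten fraction would be the interphase, a layer between the liquids that is heavy at pH 1 and probably consists of proteins that trap rhamnolipid. Over 98% can leave the water while only a quarter to two-thirds reaches the solvent. Replication won't remove that bias, which might differ between strains.

Please adjust to pH 3.0, correcting overshoot with NaOH, since both too much and too little acid cost product. As your strains are untested, first extract triplicates at pH 2, 3, 4 and 5. Send the starting supernatant and both phases, with their volumes. We'll choose the pH with the cleanest boundary and most product in the solvent, then set replicate numbers from independent cultures extracted that way.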